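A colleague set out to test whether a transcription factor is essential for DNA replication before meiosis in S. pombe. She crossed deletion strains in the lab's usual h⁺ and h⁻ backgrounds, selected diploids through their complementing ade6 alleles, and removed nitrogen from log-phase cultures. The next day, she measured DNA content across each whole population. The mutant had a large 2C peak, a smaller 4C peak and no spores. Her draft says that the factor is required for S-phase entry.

That claim could assign a replication block to cells that never had the signal to begin meiosis. Diploids made this way include cells expressing only P or only M information, which should remain at 2C regardless of the deletion. Her 4C peak is also ambiguous, since mated cells and clumps can land there.

She should repeat the experiment with prototrophic parents carrying the nonswitching H1Δ17 mutation, one with mat1-P linked to natMX and the other with mat1-M linked to hphMX. Both need her deletion under a third marker. After a day of mating on malt extract agar, selection on yeast extract agar with both antibiotics will demand both alleles. She should starve cultures grown from fresh colonies, alongside mei3Δ as an arrested control and mei4Δ as a replicating, nonsporulating one.

How much of her peak is artifact is unknown, and switching is only the probable source. Two-color map3 and mam1 promoter reporters would show whether the 2C cells express both mating types. She also needs microscopy, because reaching 4C does not by itself demonstrate meiosis.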